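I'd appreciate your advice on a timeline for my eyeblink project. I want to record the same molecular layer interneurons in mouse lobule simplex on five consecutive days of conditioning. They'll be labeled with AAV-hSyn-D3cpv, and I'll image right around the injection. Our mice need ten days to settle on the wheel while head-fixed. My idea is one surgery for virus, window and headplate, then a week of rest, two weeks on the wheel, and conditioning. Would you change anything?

Yes, put the wheel training before the virus. Your interneurons should be visible by days 3–4, but may remain usable only to around day 6, or day 12 with mannitol. Your plan starts recording after they may have degenerated.

First, implant the headplate alone, let the mice recover, and complete wheel habituation.

On day 0, give 15% mannitol intraperitoneally at 30 mL/kg, then inject virus 15 minutes later. Treat day 10 as the last safe recording day. Without mannitol it would be day 5, which cannot accommodate your design.

The latest start is deadline − (sessions − 1) × spacing, or 10 − 4 × 1 = day 6. Allow three days of recovery, map cells on day 4, and condition on days 5–9.

These timings are provisional and apply to windows fitted a day after injection, so pilot your exact procedure. Take stacks every two days from day 3, and finish two to three days before beading, swelling or cell loss first appears. In the experiment, repeat stacks each session and on day 12. Flag recordings shortly preceding damage, which could otherwise pass for learning.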